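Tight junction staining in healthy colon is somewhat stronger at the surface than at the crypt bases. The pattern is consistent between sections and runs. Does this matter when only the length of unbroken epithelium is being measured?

No, that's fine for your measurement. Several tight junction proteins normally vary along the crypt axis as the cells mature, and a gradient that repeats between sections and runs fits that biology. You're measuring continuity, so pale but continuous epithelium counts as intact, just as dark epithelium does.

It would only matter if an automated threshold read the paler crypt bases as gaps. If you use one, check the overlay on a few healthy sections, set it low enough to include the bases without picking up lamina propria, and keep it fixed across groups. If you're tracing by eye or measuring only the luminal surface, carry on as you are.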